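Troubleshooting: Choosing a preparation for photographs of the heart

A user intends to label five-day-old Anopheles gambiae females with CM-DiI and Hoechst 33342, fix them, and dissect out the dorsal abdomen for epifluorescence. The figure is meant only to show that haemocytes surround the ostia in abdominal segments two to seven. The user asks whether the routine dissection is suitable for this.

Yes, it is. Dissection becomes a concern when you count CM-DiI-labelled haemocytes beside the flight muscles, where opening the body can lower first-segment numbers and make thoracic cells harder to see. Counts there are taken through the intact dorsal cuticle beforehand.

This figure concerns segments two to seven and reports only that cells are present. Plenty of labelled haemocytes remain visible around those ostia after dissection. Dissect as usual, confirm that the cells carry both labels, and take the photographs.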